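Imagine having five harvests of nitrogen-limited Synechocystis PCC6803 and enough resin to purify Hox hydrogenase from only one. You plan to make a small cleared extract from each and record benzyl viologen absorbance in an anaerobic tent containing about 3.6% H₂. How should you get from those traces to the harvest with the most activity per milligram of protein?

Absorbance tracks the reduced dye present. Hox makes it, other reactions may add to it, and the extract reoxidizes it. Thus:

Slope ∝ hydrogen-driven reduction + background reduction − reoxidation.

Subtracting a matched hydrogen-free blank corrects for background but still leaves a net rate. In untreated extract, that rate reaches zero after about 30 minutes, even without air. A plateau therefore need not mean inactive enzyme, and its height is no safe measure of a harvest. You need a sustained slope.

To obtain one, desalt into anoxic buffer, allowing for about fivefold dilution, and add 2.5 mM reduced glutathione (GSH). Desalting alone lasts roughly 100 minutes. Both steps give over two hours and about double the maximal rate. Oxidized glutathione lowers the rate, so use a fresh reduced stock. Assay at 30 °C and pH 6.8 in 50 mM phosphate, 10% glycerol and 1 mM benzyl viologen.

Next, slopes are comparable only if oxygen stays out. Seconds in air leave about a tenth of the initial rate, and two anoxic hours with GSH restore at most about half the unexposed maximum. Remake any exposed extract.

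Finally, check the preparation on one harvest. Run it with and without desalting, each with and without GSH, at equal protein for 200 minutes. Include your customary activation and a thiol-only blank.

Why does the treatment help? Nobody yet knows for sure. The column may remove small inhibitors or leftover oxygen, and thiols may lower the redox potential or scavenge oxygen at the active site. Some of the gain could simply be less reoxidation. The assay improves whichever is true.

Use both steps unless one alone or your customary activation does as well, and purify from the harvest with the steepest corrected slope per milligram.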